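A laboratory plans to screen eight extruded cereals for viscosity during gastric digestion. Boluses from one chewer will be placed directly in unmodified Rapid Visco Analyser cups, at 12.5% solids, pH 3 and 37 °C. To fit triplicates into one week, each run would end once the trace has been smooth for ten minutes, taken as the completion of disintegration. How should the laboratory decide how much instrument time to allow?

The timetable treats a steady signal as evidence of a dispersed sample, although each sample begins as a compact mass in a much thinner liquid. A mass that revolves with a stirrer can also give a steady signal. It probably survives because a plain wall provides no stationary edge to work against.

Here a bolus dragged by the paddle could satisfy the stopping rule while still whole. A slowly disintegrating cereal might then be scored as fast, and its run cut short. Its recorded viscosity would also be unrepresentative, although neither the size nor the sign of that error is known.

Timing should therefore be decided only after the cup is equipped to break the bolus. The standard paddle stays, and three plastic baffles of 1 × 1 × 50 mm are set vertically on the wall, 120° apart, leaving about 1 mm of clearance. A pilot at 120 rpm should verify that the paddle turns freely and carries no lump.

In unsmoothed traces logged each second, brief spikes probably represent fragments catching in the gap. Their cessation gives a qualitative comparison of disintegration, and can take from about 20 to 90 minutes depending on the food. Since the baseline may also rise as components hydrate, every run should last the full 120 minutes, making 48 instrument hours plus pilots and cleaning.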